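A virologist whose drug fails in the standard dengue mouse naturally assumes that the drug is useless. Yet that mouse lacks receptors for interferon, a natural antiviral signal, and a compound acting on host cells may possibly need them. It can work in normal cells and still fail the animal test.

More generally, a negative result may describe the standard strain better than it describes the thing tested.

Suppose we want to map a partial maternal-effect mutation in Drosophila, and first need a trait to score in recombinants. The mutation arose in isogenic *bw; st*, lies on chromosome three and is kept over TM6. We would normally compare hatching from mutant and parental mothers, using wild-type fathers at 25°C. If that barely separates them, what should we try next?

Before blaming a weak allele, examine the reference strain. The parent, like the mouse, was adopted for convenience, and its own shortcomings could get a useful mutant shelved. The difference is that the mouse may prevent an effect, whereas the parent may mimic one, so we need to tell two kinds of failure apart.

Eggs from *bw; st* mothers can fail about half the time, apparently before completing one mitosis. Bring in mutant/TM6 sisters as a second control, and count nuclei in DAPI-stained embryos from all three crosses, roughly 50 and 90 minutes after laying. Compare developmental progress before and after excluding first-cycle arrests throughout. If the controls become alike while mutant embryos stay behind both, map that delay.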